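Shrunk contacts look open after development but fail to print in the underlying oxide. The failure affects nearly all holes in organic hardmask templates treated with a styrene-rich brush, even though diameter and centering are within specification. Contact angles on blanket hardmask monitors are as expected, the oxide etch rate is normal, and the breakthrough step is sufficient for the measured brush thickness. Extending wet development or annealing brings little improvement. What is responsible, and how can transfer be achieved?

The most likely cause is a polystyrene plug beneath each hole. Assuming a PS-b-PMMA shrink, a styrene-rich brush can make the hardmask walls PS-wetting yet leave the oxide floor PMMA-wetting. PMMA blocks then coat the floor, their attached PS blocks accumulate above, and the cylinder ends on a plug that can be tens of nanometers thick. Wet development cannot remove PS, and annealing preserves a morphology that the surfaces favor. Blanket hardmask contact angles say nothing about the oxide floor.

I would proceed in this order:

1. Confirm and measure the plug. Cross-section developed holes for TEM before and after breakthrough, using a thin, low-temperature ALD oxide for support and contrast. Floor wetting depends on the brush process, so also test blanket oxide given the same template etch, clean and brush treatment. Anneal lamellar PS-b-PMMA on it at 1.25 times its period, with bare oxide as a PMMA-wetting reference. Holes indicate PMMA wetting and islands PS wetting.
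2. Size the breakthrough for the plug plus the brush. Divide their thickness by the in-hole etch rate and add overetch, which may give around ten times the present duration. Bracket that time in a low-pressure, biased oxygen-based plasma, then etch the oxide, strip and count contacts. A sharp rise in yield supports the diagnosis. Track diameter and remaining mask height, since the surrounding PS erodes too.
3. If that window is too narrow, try making the floor neutral, since PMMA preference tends to thicken the plug. This remedy is less certain, so verify it by cross-section. One route is a brush that grafts selectively to the walls, followed by a neutral brush on the floor. A single random copolymer brush with less styrene is simpler, but may leave the oxide PMMA-wetting, changes wall wetting and may require a different template diameter.
4. If sections show a cylinder interrupted partway down, reduce the fill thickness and adjust template diameter or taper, because good top-down dimensions do not guarantee a continuous domain.

Include an unbrushed template without block copolymer in the etch split. If it also fails, look for hardmask residue or an etch stop within small features, both of which a normal blanket oxide rate can conceal. If only the shrunk holes fail despite demonstrably clear floors, use a less polymerizing oxide etch.

Judge success from the stripped oxide, since blind holes can look perfect from above.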